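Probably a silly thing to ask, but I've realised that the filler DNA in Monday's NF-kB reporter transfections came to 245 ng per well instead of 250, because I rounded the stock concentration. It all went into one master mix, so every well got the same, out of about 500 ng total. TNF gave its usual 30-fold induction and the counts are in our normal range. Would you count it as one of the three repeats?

Yes, I'd count it. Being 5 ng short is 2% of the filler and about 1% of the total DNA, which is smaller than the usual uncertainty in measuring a plasmid's concentration or pipetting it. The reporter amounts were unchanged, and the shift in the ratio of DNA to transfection reagent is negligible.

Because everything came from one master mix, the difference cannot have biased treated wells against untreated ones. Your usual 30-fold induction and normal counts confirm that the assay behaved as it should.

Note the actual amount in your lab book and use 250 ng for the other two repeats, run as separate transfections on different days. There's no need to adjust Monday's data.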